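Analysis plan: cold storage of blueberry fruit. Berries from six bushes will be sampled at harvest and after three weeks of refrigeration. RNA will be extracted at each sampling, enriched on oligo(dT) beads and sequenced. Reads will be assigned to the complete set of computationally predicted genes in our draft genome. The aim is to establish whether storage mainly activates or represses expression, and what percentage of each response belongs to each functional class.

Uncurated gene predictions may include ribosomal DNA, as soybean's Wm82.a2 annotation does. Unequal rRNA carryover between fresh and stored fruit could push such models through ordinary filters in one direction, distorting both endpoints. We will therefore locate nuclear and organellar rRNA loci using barrnap and sequence searches, and flag overlapping models. The primary analysis will exclude these before normalization, retaining ribosomal protein genes. Totals for each direction will also be reported with them included. Because this precaution has not been benchmarked, that comparison will show how much it matters here.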